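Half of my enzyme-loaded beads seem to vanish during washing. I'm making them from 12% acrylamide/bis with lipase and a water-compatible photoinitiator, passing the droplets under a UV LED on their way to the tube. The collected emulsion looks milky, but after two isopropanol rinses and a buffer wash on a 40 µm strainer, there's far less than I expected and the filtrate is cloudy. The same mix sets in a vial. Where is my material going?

It is probably going through the strainer, most likely because many droplets never fully cure. Oxygen from the oil inhibits small drops far more than a vial of mix, and an emulsion looks milky whether cured or not. Keep the filtrate and treat it as containing unreacted acrylamide.

1. To test the cure, split a fresh collection and give half several more minutes of UV in a thin layer under nitrogen. If that half yields more, sparge the oil with nitrogen and lengthen the illuminated tubing, and only then try doubling the initiator.
2. Isopropanol shrinks polyacrylamide sharply, so even good beads can slip through 40 µm mesh. Spin down some filtrate, soak the pellet in buffer and look for beads under a microscope. If they appear, reswell fully before straining. Cloudiness alone could just be oil or precipitated polymer.
3. The droplets may be too small to begin with. Measure them in oil, and if many are near or below 40 µm, slow the oil or use a 20 µm strainer. If they also vary widely and your initiator is water-dispersible TPO, its surfactant may be causing jetting. In that case, try tenfold less powder with longer exposure and recheck the cure, or switch to LAP.

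Next time I'd skip the isopropanol, which can also harm the lipase. Spin at about 1,000 g for two minutes, remove the oil, and wash several times in buffer with 0.1% Triton X-100, then in plain buffer. Judge the yield after an hour of swelling.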